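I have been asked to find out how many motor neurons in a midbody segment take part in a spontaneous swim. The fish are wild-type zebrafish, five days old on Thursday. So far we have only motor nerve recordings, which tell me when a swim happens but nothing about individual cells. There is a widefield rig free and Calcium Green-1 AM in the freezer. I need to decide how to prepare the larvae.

These signals arise when dye reaches the somata, probably along motor axons from the muscle. Digging toward the cord could therefore sever the route and label interneurons too. I'll anesthetize each larva, peel only the skin on both sides, and bathe the intact muscle in 40 µM dye for a full hour in darkness before washing. That should fill most local motor neurons and few other cells, sensory neurons included. The evidence is thin and comes from Rhod-2, so I'll check with that dye in fish with GFP-labeled motor neurons.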